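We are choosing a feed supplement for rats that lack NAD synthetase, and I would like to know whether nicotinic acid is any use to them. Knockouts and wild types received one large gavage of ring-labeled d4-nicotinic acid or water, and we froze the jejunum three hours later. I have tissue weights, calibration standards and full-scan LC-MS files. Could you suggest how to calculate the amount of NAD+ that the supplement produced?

All your deuterium sits on the ring, which can be discarded on the way to NAD+. Nicotinic acid forms nicotinic acid riboside (NAR), and BST1 can replace that base with the rat's own nicotinamide. The resulting nicotinamide riboside (NR) becomes unlabeled NAD+ without synthetase. Counting deuterated product could make you reject a useful supplement.

1. Convert NAD+ M+0 through M+4 to nmol per gram, correcting for natural abundance.
2. For each genotype, calculate Δ = mean(dosed) − mean(water), with confidence intervals, for unlabeled, labeled and total NAD+.
3. Judge the supplement by Δtotal.
4. Extract the NAR and NR signals. A gain that is mostly M+0, accompanied by more labeled NAR and unlabeled NR, supports base exchange. Without those changes, slower NAD+ consumption could equally explain it.
5. Check the tracer in wild types, where retained rings should appear mainly as M+3 because redox cycling removes one deuterium.

The evidence for this bypass is limited and comes from heavily dosed mice. BST1 needs plenty of NAR, so repeat the measurement at your intended feed level before changing the diet.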